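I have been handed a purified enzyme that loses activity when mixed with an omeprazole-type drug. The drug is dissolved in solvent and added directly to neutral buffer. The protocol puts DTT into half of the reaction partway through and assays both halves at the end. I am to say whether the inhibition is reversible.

A quick comparison would call the more active half "rescued", although DTT may merely have quenched leftover drug. Without acid activation, these drugs can form cysteine adducts that survive reduction, probably through a carbon-sulfur bond at benzimidazole C2. I need activity at the moment DTT goes in, because only a rise above that value shows reversal. I will also count thiols in desalted protein before and after reduction. If neither recovers, I will suspect a resistant adduct. The linkage is unproven, so I will try reducing denatured protein too.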